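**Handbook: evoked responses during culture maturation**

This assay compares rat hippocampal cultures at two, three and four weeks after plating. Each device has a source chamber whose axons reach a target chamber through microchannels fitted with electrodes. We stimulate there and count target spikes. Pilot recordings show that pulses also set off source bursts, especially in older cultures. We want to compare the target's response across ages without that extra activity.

1. Record spontaneous activity, then deliver 200 biphasic pulses (±800 mV, 260 µs per phase, 3 seconds apart). Repeat after a sham exchange to reveal handling effects.
2. **Quiet the source with 50 µM CPP plus 50 µM CNQX, and do not substitute tetrodotoxin (TTX).** These glutamate antagonists stop bursts while preserving conduction. TTX can remove the great majority of evoked target responses, probably by reaching the channel axons despite opposing flow. Spontaneous target firing stays normal, so the loss could pass for an immature connection.
3. Set the target fluid level about 2 mm higher, which provides roughly 20 Pa against drug entry.
4. Ignore the first 20 minutes after handling, because exchanges disturb firing.
5. Repeat the train and count spikes per electrode at 10–300 ms in both chambers. Source bursts should cease, although intrinsic and directly evoked spikes can remain. Target responses should persist, and fading suggests antagonist leakage.
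6. Validate this pattern at every age, because the evidence is sparse and does not establish how age affects it.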